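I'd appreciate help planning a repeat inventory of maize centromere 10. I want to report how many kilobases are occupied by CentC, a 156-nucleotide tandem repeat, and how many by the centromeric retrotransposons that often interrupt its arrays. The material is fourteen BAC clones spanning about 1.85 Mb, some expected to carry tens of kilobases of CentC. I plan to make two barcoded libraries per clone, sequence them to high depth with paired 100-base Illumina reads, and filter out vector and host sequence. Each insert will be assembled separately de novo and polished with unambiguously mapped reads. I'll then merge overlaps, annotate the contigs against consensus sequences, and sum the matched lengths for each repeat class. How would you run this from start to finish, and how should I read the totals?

An assembler can count tandem copies only when reads or read pairs connect variants that distinguish them. A 100-base read is shorter than one CentC monomer, and a typical pair spans just two or three. A 30 kb array holds about 190 similar copies, so it will collapse or fragment. Near-identical retrotransposons and their long terminal repeats cause the same trouble. Extra depth and duplicate libraries add no span, and polishing cannot restore missing copies.

Your summed lengths would therefore underestimate CentC, probably severely in the richest clones. Retrotransposons would be undercounted by a different amount, distorting the ratio too.

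I would run it this way:

1. Size each insert by NotI digestion and pulsed-field electrophoresis, checking several colonies because arrays can delete in E. coli.
2. Sequence with nanopore reads long enough to span arrays or whole inserts, remove vector and host sequence, and assemble each clone.
3. Polish with your Illumina reads, then check for even coverage and agreement with the gel size.
4. Merge overlaps, annotate and sum, counting each base once.

If you are limited to Illumina, use PCR-free libraries and multiply the fraction of filtered read bases matching each repeat by the measured insert size, correcting for clone overlaps. That gives approximate kilobases without their arrangement. Totals from short-read contigs alone should be reported only as the amount assembled, a likely lower bound.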